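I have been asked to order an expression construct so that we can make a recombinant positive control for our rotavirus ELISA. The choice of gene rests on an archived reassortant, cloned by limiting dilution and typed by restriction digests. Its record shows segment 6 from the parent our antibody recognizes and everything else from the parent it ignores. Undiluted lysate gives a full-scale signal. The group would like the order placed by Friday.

The construct is only useful if segment 6 really explains the binding. Limiting dilution can seed several particles, and digests can overlook a sizeable second population carrying other segments from the recognized parent. That population could saturate an ELISA by itself. An unrecorded mutation could also alter binding.

So I will first sequence every segment from the tested passage and both of our parental stocks. I will list new substitutions and read the raw traces, where double peaks at several distinguishing sites would reveal a mixture. Known parental blends will give me each segment's detection limit.

I will also repeat the ELISA in its linear range with equal virus input. The hidden share needed is (observed − low)/(high − low), using the two parental signals and the reassortant's lower confidence bound. Only a share clearly above my detection limit lets clean traces exclude that explanation.

Most importantly, I will plaque-purify again and genotype and test several subclones. Because they share their founder's mutations, I want independent and reciprocal reassortants from the archive too. I will order once binding consistently follows segment 6.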